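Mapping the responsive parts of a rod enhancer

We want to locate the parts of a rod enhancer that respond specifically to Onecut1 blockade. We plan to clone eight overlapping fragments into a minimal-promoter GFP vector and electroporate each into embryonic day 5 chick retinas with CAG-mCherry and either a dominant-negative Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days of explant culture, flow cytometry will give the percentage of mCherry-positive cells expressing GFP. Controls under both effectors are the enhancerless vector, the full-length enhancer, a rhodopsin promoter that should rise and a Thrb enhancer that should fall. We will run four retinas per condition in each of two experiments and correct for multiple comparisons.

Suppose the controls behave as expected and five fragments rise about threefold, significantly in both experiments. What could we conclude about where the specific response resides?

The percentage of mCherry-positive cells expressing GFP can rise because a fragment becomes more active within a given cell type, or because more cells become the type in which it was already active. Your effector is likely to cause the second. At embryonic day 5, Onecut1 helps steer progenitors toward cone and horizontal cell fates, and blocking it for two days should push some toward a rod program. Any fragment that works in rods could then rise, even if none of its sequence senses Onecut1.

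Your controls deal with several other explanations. They cover electroporation efficiency and the effects of the Engrailed domain alone. What they leave open is how much an active but irrelevant enhancer would rise with the fusion. Thrb cannot tell you, because it depends on Onecut1, and rhodopsin was chosen to respond. The empty vector could stay flat simply because it has almost no activity to amplify. If the fusion broadly favors reporter expression or differentiation, every fragment with some baseline activity might rise by a similar modest factor, reproducibly and significantly. Your five fragments fit that pattern.

I would draw no map from this result. Run the fragments beside an enhancer from an unrelated retinal cell type that Onecut1 does not control, using the same vector and both effectors, and confirm that it is measurably active after two days. Divide each fragment's fold change by the reference's, and accept only fragments whose ratio is clearly above one in both experiments. Those would mark sequence that responds specifically, though possibly by way of the rod program. If the reference also triples, all five are indistinguishable from background.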